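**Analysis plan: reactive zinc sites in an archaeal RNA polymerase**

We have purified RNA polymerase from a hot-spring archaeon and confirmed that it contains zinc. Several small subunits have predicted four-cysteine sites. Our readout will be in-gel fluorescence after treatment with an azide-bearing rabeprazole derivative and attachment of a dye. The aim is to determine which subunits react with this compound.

Assignments will rest on reactions receiving N-ethylmaleimide together with 2 µM probe for 10 minutes, followed immediately by copper-free clicking and non-reducing electrophoresis. Blocking only afterwards would let free thiols strip the disulfide-linked label or shuttle it between subunits. Zinc-coordinated cysteines should mostly withstand the blocker and still bind probe.

Because this benefit is little tested, we will examine 0, 1, 10 and 50 mM blocker and score the lowest concentration producing sharp, selective bands. Bands seen only without blocker will not be assigned as zinc-site targets.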